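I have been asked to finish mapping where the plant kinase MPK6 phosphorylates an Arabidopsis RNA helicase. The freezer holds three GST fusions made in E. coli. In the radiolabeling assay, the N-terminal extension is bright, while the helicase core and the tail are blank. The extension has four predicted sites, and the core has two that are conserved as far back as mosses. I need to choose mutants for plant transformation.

I can't drop the core yet. A bacterial fragment can be blank, possibly through misfolding, even though a shorter piece of it labels efficiently. I don't know how often that happens, so I'll test it. I'll make nested pieces of about 120 residues around the core sites, cutting in loops and keeping flanking residues, and assay them beside their parent with kinase-dead controls. Any reproducible, kinase-dependent labeling puts those conserved sites on my mutant list, however bright the extension is. Truncation can expose buried residues, so positives will need checking in native protein.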